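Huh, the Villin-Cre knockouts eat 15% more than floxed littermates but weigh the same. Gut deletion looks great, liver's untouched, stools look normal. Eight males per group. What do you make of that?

Most likely they are absorbing less of their food and eating more to compensate. Normal-looking stools can hide a substantial calorie loss. First make sure the 15% is real, since shredded chow counts as eaten and, with group housing, your sample size is the number of cages.

I would house them singly, allow several days to settle, then measure intake and spillage and collect all feces for three or four days.

- For malabsorption, compare fecal dry mass and energy by bomb calorimetry. Greater daily loss that matches the extra intake would settle it, and fecal lipid will show whether fat is responsible.
- Higher energy expenditure comes next. If absorbed calories really are higher, run indirect calorimetry with activity monitoring and analyze it by ANCOVA with lean mass as the covariate.
- Urinary loss is less likely but takes minutes to check with a glucose dipstick. Villin-Cre can recombine in kidney proximal tubules, which a clean liver doesn't exclude, so follow a positive with kidney recombination PCR.

Get body composition too, because equal weights can conceal less fat and a heavier gut. If the cause remains unclear, pair-feed knockouts to control intake for two weeks, expecting them to fall behind if the extra food is compensatory. Add Cre-only mice and females to the next cohort.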